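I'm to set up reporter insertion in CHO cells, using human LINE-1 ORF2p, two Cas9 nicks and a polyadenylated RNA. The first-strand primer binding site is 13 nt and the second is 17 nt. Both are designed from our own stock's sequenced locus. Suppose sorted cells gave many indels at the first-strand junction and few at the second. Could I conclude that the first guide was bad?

Divergence from the reference genome is the natural suspect, but we designed against our own sequence.

The two ends differ in more than their guides, though. One is primed on a template containing something the enzyme likes to bind, and an enzyme that accepts mispaired primers may start there whichever guide I choose. ORF2p probably does so on poly(A). I could discard good guides and keep the fault.

So I couldn't blame the guide yet. In HEK293T cells, a 13 nt site can give about 50% clean first-strand reads beside over 95% at the other end. For CHO, that's only a suspicion. I'll align faulty alleles to the entire RNA, where tail priming should show as the segment between the site and the tail. If that dominates, I'll try 30 nt sites, which in HEK293T give roughly 80% without the efficiency penalty of 50 nt, and recheck both junctions. If other errors persist, I'll change guides.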